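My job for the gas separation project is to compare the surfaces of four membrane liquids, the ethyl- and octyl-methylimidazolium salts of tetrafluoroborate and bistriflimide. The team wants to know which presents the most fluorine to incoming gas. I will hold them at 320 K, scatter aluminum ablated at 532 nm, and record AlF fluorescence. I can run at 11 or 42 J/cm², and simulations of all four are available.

My first instinct is to rank the surfaces by signal, but that would mislead the team. At either fluence, tetrafluoroborate makes about as much AlF as bistriflimide while having only a third to a sixth of its simulated exposure. I could end up calling very different surfaces alike.

First, I need each anion's real response. I'll alternate the two ethyl salts at fixed settings, subtract background, integrate, and take the ratio, then repeat with the octyl pair. If a ratio is near the exposure prediction, that prediction will do for scheduling. I expect it to be far off, in which case the measured ratio sets the averaging, with roughly equal time for the two anions. Any mismatch beyond the expected one will send me to check purity.

Second, I'll use both fluences. The higher one roughly triples the signals, but I might lose surface sensitivity there.

Third, I have to examine depth. I can't just apply one correction factor per anion, because going from ethyl to octyl removes only around a third of the signal while removing around three quarters of the simulated exposure. For each anion and fluence, I'll put the octyl-to-ethyl yield ratio beside two simulated ratios, one for outer-surface exposure and one for bulk fluorine density. These yields generally sit closer to bulk, perhaps because aluminum gets beneath the surface.

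Fourth, I'll look at which way the ratios move at 11 J/cm². Bistriflimide shifts toward the surface limit, and tetrafluoroborate doesn't. Such a shift suggests some surface sensitivity, though by itself it might be accidental. Low-energy ion scattering does agree with bistriflimide's low-fluence octyl-to-ethyl ratio, but that doesn't validate a comparison between anions.

I'll run the paired checks before booking the full series, give the team relative AlF yields, and request ion scattering on all four liquids before naming the most fluorine-rich surface.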